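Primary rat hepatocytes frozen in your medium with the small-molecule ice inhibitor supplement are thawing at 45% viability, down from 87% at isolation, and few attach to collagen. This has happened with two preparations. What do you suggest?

I would look first at thawing and cryoprotectant handling, then at the cooling profile. The inhibitor limits ice crystal growth but does not prevent the osmotic and metabolic injury to which hepatocytes are prone. Without your protocol, this is my order of suspicion.

1. Thawing may be too slow or washing too harsh. Thaw at 37°C for 90 to 120 seconds, until a sliver of ice remains, and transfer into at least ten volumes of warm medium. Spin at 50 g for five minutes and resuspend by rocking or with wide-bore tips.
2. Exposure before freezing may be too long. Freeze promptly after isolation, at 5 to 10 million cells/mL, adding cold medium gradually and allowing 10 to 15 minutes on ice. If you have reduced the DMSO, return to 10%.
3. The cells may be supercooling or warming in storage. Cool at about 1°C/min, ideally with a nucleation step, and log a dummy vial. Move to nitrogen vapor within a day, since they deteriorate at -80°C.
4. The supplement dose may not suit these cells. Compare none, half and the full concentration in one preparation. If cells do no better with it, try giving them 5 to 10 minutes with the supplement at room temperature before chilling and adding DMSO. In red cells, a small-molecule inhibitor can do harm without brief warm contact, though this may not apply to hepatocytes.

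The quickest start is to thaw a remaining vial as above. On the next isolation, run the dose comparison and also plate fresh cells and cells exposed to each medium without freezing. Poor attachment of fresh cells implicates the collagen or overdigestion during isolation. Losses after exposure alone implicate the medium or its addition, while losses only after freezing point to cooling, storage or thawing, or to the supplement if cells frozen without it do better.

To rescue existing stock, spin through 25 to 30% isotonic Percoll at about 100 g for ten minutes, accepting a lower yield. Plate around 100,000 to 150,000 viable cells/cm² on collagen I with serum, insulin and dexamethasone, and change the medium after three to four hours.

Judge conditions by attachment at 24 hours, because dye exclusion flatters thawed hepatocytes. If none works, try University of Wisconsin solution with 10% DMSO as a benchmark.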